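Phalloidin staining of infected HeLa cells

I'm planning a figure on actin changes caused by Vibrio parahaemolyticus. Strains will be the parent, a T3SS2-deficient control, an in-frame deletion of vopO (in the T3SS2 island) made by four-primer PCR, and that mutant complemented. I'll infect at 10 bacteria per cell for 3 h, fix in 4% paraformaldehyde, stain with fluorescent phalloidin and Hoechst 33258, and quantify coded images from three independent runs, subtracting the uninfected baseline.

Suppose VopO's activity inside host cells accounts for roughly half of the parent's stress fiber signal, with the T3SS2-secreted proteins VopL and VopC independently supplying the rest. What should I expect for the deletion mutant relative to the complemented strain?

The deletion itself deserves the first look, because vopO sits within the secretion island. If removing it also stopped VopL and VopC export, the mutant would fall to the T3SS2-deficient level, and complementation could restore everything without revealing why. However, an in-frame deletion leaves no marker and should preserve downstream expression, and effectors are usually dispensable for one another's export. VopO would need a second, substantial role in secretion, which its location alone doesn't suggest. A VopL secretion blot would document this, but I wouldn't predict a defect.

The inoculum also brings T3SS1 and potentially hemolysin, which can round cells within three hours, after which washing can remove them. That could erase the comparison in a fully cytotoxic background. Your premise of a measurable stress fiber signal in the parent implies that the cells remain scorable, though, and all four strains share that background. State the parent's genotype and check that cell retention is similar.

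Among the remaining steps, serum and the coverslip surface promote baseline fibers, which your subtraction covers. Any antibiotic or inducer used for complementation should be matched across strains and kept from affecting the infection. Paraformaldehyde preserves F-actin, provided you avoid methanol, and brief detergent permeabilization leaves it intact. Phalloidin stabilizes filaments but arrives after fixation, so it cannot create fibers. Hoechst also stains bacteria, but in a separate channel. None of these should selectively add or remove half of the signal.

You should expect the deletion mutant to show roughly half the baseline-subtracted stress fiber signal of the complemented strain, which should resemble the parent if VopO expression is near native. The mutant should remain above the T3SS2-deficient control, because VopL and VopC still supply their share. That intermediate level would itself be evidence that secretion still works.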